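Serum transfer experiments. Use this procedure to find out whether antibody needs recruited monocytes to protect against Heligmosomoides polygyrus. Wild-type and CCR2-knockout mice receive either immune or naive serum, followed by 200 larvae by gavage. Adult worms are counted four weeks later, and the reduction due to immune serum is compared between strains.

1. Pilot both knockout treatments. Unprotected knockouts can die with intestinal bleeding as larvae emerge on days 7–9. Vaccinated knockouts can survive and clear infection, but evidence is sparse and serum may not do likewise.
2. Agree humane endpoints and log survival, watching closely on days 6–10, because deaths can bias counts.
3. If pilot animals die, sample matched groups on days 5–6 to secure larval counts.
4. Compare final burdens directly between immune-serum groups, if both survive, since this needs no knockout control. Naive-serum wild types verify infection.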